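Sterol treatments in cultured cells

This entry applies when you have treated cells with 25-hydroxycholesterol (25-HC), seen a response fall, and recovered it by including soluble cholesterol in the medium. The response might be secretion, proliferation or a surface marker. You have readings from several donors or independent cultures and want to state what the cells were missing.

1. Run vehicle, 25-HC, cholesterol and both together for every culture, so comparisons are matched.
2. Assay LDLR, HMGCS1, FDFT1 and DHCR7 throughout, especially in rescued wells, because cholesterol can switch these repressed genes back on.
3. Normalise 2^(−ΔCt) to matched vehicle to remove baseline differences. ΔCt is target minus reference Ct.
4. If expression stays low, infer probable bypass, since the block survived.
5. If it recovers, write "cholesterol counteracted 25-HC". The inhibition itself may have gone, so shortage is unproven and intermediates remain candidates.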